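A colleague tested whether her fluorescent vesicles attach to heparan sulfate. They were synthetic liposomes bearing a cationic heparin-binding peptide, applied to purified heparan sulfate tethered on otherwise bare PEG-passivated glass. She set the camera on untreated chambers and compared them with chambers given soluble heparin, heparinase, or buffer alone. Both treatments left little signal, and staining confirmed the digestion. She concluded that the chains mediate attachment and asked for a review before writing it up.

Her conclusion is sound, and so is her camera setup. The question a reviewer should raise is whether digestion could have uncovered better binding sites or relieved repulsion. Those are the proposed reasons why cell-derived vesicles can bind fibroblasts about twice as well after heparan sulfate is removed, even though heparin blocks them. Such experiments need exposure chosen on digested samples. The effect has not appeared consistently across laboratories, so she should check for it directly if she moves on to natural vesicles and cells.

In these chambers, however, the chains are the only adhesive material supplied. Beneath them lies a coating designed to resist binding, with no collagen, fibronectin, or receptors to expose. The liposomes have no heparan sulfate coat of their own, and their peptide is attracted to the chains. There is no barrier for the enzyme to lift.

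She can keep her images, subtract background, and report the ratio of digested to buffer-treated signal across independent preparations. I recommend writing it up as heparan sulfate-dependent attachment to this defined surface.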